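Testing human fast muscle fibres at body temperature

With fixed ends, a cool first activation and tiny length changes, skinned human myosin heavy chain (MHC) I and IIA fibres withstand roughly three minutes of maximal isometric activation at 37°C. Expect about 95% to be usable. MHC IIA fibres can deteriorate when warm under other protocols, but assuming that they must fail at 37°C is unsafe.

One workable protocol starts by fixing each fibre with glutaraldehyde at points 1–2 mm apart and clipping it there. Prepare activating solution with 20 mM BES, 5 mM each of EGTA, ATP and phosphate, 15 mM creatine phosphate, creatine kinase, and 1 mM each of dithiothreitol and free magnesium, at pCa 4.5, pH 7.0 and ionic strength 175 mEq.

Set sarcomere length to 2.65 µm. At 15°C, pre-activate for 30 seconds (0.5 mM EGTA, pCa 8), activate, relax and reset the length. Warm to 37°C over 1–2 minutes, re-zero force, pre-activate and activate again. Record plateau tension, then oscillate by 0.05% of fibre length at 3–200 Hz, for up to four sweeps of about 40 seconds each. Check tension around each sweep, and exclude fibres that lose over 10% of their initial tension in that solution or give poor curve fits.

Secure ends and small length changes may explain survival by limiting mechanical damage, while the benefit of the cool activation rests on bench experience. Brief heat exposure, solution composition or skilled handling could matter more. Copy the whole protocol, since that preserves whichever procedural feature helps, although it cannot transfer skill.

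If your preparation differs, run a pilot that includes about 20 MHC IIA fibres, typing failures as well as survivors by SDS-PAGE. Continue if no more than two of them fail; otherwise review preparation, then try oversampling, shorter activation or cooling.

This tolerance holds for vastus lateralis fibres from healthy older adults, including in 30 mM phosphate at pH 6.2. The method does not measure shortening velocity; slack and force–velocity tests need large length changes, which can damage fibres. Run the pilot before extending it to those tests, longer activations, unfixed ends, other fibre types, or young or diseased muscle.

For brief isometric work on human MHC I and IIA fibres, default to the full protocol at 37°C and budget for modest losses of both types.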